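## Glutamate can run out within hours of feeding

Established patient-derived glioblastoma monolayers in serum-free physiological medium clear its roughly 100 µM glutamate within about 3 hours. A 24-hour spent-medium sample then reflects how much glutamate you supplied rather than how fast the cells took it up. Averaging that loss over a day understates the rate about eightfold or more, and cultures with different uptake rates can appear identical.

With clearance this fast, daily feeding probably gives a brief pulse followed by about 21 hours near zero, so cells harvested the next day have had little extracellular glutamate for most of that time.

## Check how long your glutamate lasts

Results differ between labs, so check your culture before estimating uptake or exposure. At your usual density, volume and feeding schedule, measure medium glutamate at 0, 1, 3 and 24 hours, beside identically coated cell-free wells.

If glutamate nears zero within hours, and only with cells, use early samples and treat exposure as a pulse. If it runs out later or falls to a plateau, add time points to capture the fall. If it stays plentiful and changes steadily or not at all, keep your usual endpoint.

## Take uptake rates from the early fall

For rapidly clearing cultures, take several samples within the first 3 hours after feeding and compare treatments in that window. This recommendation rests on practical use rather than a direct comparison with endpoint rates.

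Calculate net uptake from the initial, roughly linear fall, while glutamate remains well above the detection limit, sampling earlier if necessary. Correct for changes in cell-free wells and normalise to cell protein. Report any rate from an exhausted sample as a lower bound.

Astrocyte-like uptake through the transporter SLC1A2 is a possible cause, but another transporter, such as SLC1A3, could carry most of the glutamate. The time course cannot distinguish them, and the sampling advice holds either way.

## When a 24-hour sample is enough

Rapid clearance is established for some patient-derived monolayers in serum-free Plasmax after a single medium change. Sparse cultures, larger volumes, spheroids and serum-containing cultures need their own check, since they could also run out.

Fresh and final samples are enough for total net glutamate used per feed. They also give a valid average net rate when glutamate is released steadily, or falls steadily and remains plentiful. If it runs out and you need an uptake rate, sample before it is gone.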